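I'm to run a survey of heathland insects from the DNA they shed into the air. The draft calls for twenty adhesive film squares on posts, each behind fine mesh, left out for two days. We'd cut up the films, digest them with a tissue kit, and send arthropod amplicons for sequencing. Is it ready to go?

One trapped fly could swamp the reads, but the mesh keeps whole insects off. That leaves the fact that we'd be digesting the trap along with the sample. A material selected only for tackiness may withhold DNA or carry something troublesome into later reactions, cancelling whatever it gains in the field.

Our film is much like the adhesive plate seals that give multiple off-target bands in airborne vertebrate work, across kits and even after inhibitor removal. Why they do so is unsettled, and my film and primers differ, so I can only suspect the same here. If it happens, we could waste reads and undercount the insects.

It needs a pilot first. For vertebrates, stickier collectors don't deliver more usable DNA, and the best-supported choice is dry cotton gauze, specifically with DNeasy Blood & Tissue. I'll hang cotton and film side by side, both 7.5 cm square, on identical mounts, and randomly assign each to DNeasy or a second kit. All the PCR products will go on a gel before I pay for libraries. Of the pairings that give clean bands of the right size, I'll adopt the one with the most insect taxa per collector.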